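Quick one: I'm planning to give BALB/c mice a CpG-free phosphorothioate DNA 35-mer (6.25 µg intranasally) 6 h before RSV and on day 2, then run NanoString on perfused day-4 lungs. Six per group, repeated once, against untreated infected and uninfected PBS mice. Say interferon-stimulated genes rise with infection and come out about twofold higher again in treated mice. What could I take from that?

The first thing I'd weigh is whether the DNA induces these genes by itself, since you have no oligo-only group. To add that twofold difference independently, it would have to contribute about as much as the infection does. That seems unlikely for a short, single-stranded, CpG-free oligo, which is a poor stimulus for TLR9 and cGAS, given at a small dose two days before harvest. Phosphorothioates can cause some inflammation, but probably not an RSV-sized interferon response here.

The other question is what drives the increase. These transcripts follow both viral burden and immune cell recruitment, and perfusion leaves infiltrating cells in the lung. Either could plausibly account for twofold, so measure RSV RNA in the same extracts and look at the panel's leukocyte markers.

You could reasonably conclude that treatment increases day-4 interferon-stimulated gene expression in infected lungs, most likely by modifying the response to infection. If viral RNA is equal or lower, that supports a stronger host response for the amount of virus present. It wouldn't establish greater expression per cell or that interferon causes any protection. An oligo-only group in the repeat would be needed only to claim formally that the effect requires infection.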